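A microbiologist would naturally assume that two blank stains from a flagged blood culture make yeast unlikely. Yet yeasts can dominate what later grows, possibly because sparse or clumped cells never reach the sampled drop, which no change of dye would fix.

A geneticist might likewise diagnose a weak wall in a yeast mutant that bursts, succumbs to a wall-targeting drug and constantly signals stress. Retained glycerol can produce all three signs, probably by raising internal pressure. In each case, one fault could fool every test.

Exercise.

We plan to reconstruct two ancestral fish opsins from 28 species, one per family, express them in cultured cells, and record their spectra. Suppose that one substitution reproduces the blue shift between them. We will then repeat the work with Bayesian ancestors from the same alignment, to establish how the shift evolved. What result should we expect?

Solution. The repeat inherits the original sample, so it will tend to preserve any error due to what was left out. The alignment is our drop, and the reconstruction methods are our stains. Expect agreement, even if several fish groups gained the residue separately and reconstruction merged those gains into one early event. Like the yeast's symptoms, the spectra fit either explanation.

A substitution can reproduce a shift without having occurred on that branch. For these opsins that is only a suspicion, so check it. Add species within each family, especially early-branching ones, and close outgroups. Re-estimate the tree and both ancestors, then count the residue's origins. Suspect convergence if early branches lack it while separate nested groups carry it. Call it the likely cause only if it stays on the branch and works in the revised older ancestor.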